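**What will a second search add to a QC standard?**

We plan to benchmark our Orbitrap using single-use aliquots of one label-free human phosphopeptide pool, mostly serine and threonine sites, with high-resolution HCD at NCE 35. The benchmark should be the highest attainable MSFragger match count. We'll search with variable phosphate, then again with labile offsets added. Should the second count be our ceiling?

**Best answer**

Preparation variability, the usual headache with benchmarks, is dealt with by your single pool.

Both searches, however, include a species that the instrument largely breaks apart. Hypotheses about something so scarce earn little support from the data, and probably stiffen the cutoff for all the others.

That species is the phosphate-bearing fragment. Because your second search still enumerates it, expect a ceiling that is too low, and you would be crediting the instrument with less than it delivers.

At NCE 35 the highest count comes from offsets alone, roughly 15% above hybrid for label-free material. Take phosphate out of the variable modifications and give labile mode 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, so that doubly and triply phosphorylated peptides remain covered. Switch on delta mass localization, use −18.01056 as the fragment remainder, and record the benchmark at 1% FDR with those settings fixed.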